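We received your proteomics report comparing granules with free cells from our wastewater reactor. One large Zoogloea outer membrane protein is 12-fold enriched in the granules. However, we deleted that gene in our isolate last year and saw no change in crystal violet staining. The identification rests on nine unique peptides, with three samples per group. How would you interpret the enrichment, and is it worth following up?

Yes, it's worth a modest follow-up. Nine unique peptides make the identification convincing, and 12-fold is substantial, provided it holds across replicates without relying on imputed values. First normalize it to other Zoogloea proteins, especially outer membrane ones, because granules may simply contain more Zoogloea.

Your knockout doesn't rule out a role. Crystal violet measures attachment to plastic, whereas granules depend on cells holding to each other and their matrix. The protein could also be redundant, or a response to nutrient limitation inside granules.

Check that the peptides match the gene you deleted, then compare wild type and mutant in shaken, filtered reactor liquor for floc size, settling and breakup after standardized vortexing. If neither flocculates well, try gently rolling equal, intact pellets in their supernatant to see whether the mutant clouds it faster, since cohesion may show only after packing. Complement any defect. If they behave alike, I'd treat it as a granule marker and move on.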